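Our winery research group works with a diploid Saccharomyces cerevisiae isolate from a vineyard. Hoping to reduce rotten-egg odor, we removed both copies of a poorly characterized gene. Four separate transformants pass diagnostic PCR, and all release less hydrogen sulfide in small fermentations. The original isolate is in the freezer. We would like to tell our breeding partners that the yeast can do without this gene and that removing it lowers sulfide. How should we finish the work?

Sequence the four transformants alongside their immediate parent and control edits before you recommend this target. Vineyard isolates are often heterozygous, and editing can erase that variation over much of a chromosome. Such loss of heterozygosity (LOH) could raise or lower sulfide by itself. It could also be what lets a cell tolerate the deletion, in which case all four would share it while giving perfect PCR bands.

1. Gather your records of attempts and colonies. Difficulty getting nulls is a clue, but ease is no guarantee.
2. Make one-copy deletions and edits at a neutral site by the identical protocol, and include them in the genome sequencing. Without them you cannot separate routine editing damage from changes peculiar to nulls.
3. List the parent's heterozygous SNPs. Should it prove fully homozygous, LOH is no concern, though suppressors and aneuploidy remain possible.
4. For every strain, plot the alternate allele's share of reads at those SNPs across the entire genome. This is the decisive plot, on which LOH turns a band near one half into a run at zero or one. Look carefully next to the deletion, since a tract can span just hundreds of bases.
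5. Compute copy number in roughly 500-base bins as 2 × bin depth / median nuclear depth. Copy-neutral tracts stay at two, losses fall, and gains rise.
6. Compare endpoints and retained haplotypes among strains. LOH spread evenly over nulls and controls points to the method. LOH restricted to nulls and favoring one haplotype hints at selection, although four clones cannot prove it.

Nulls that otherwise match the parent justify calling the gene dispensable in your conditions. If all have extensive LOH, tell your partners that neither claim is established.

Then measure sulfide in sequenced one-copy deletions, or ferment each null beside a derivative with the gene restored. Restored sulfide ties the gene to odor in that background alone. Whether the original isolate needs it requires switching off a covering copy in verified heterozygous cells and sequencing the survivors.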